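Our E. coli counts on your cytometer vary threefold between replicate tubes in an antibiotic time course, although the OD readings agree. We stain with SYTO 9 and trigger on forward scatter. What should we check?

Check the trigger first. E. coli sits close to the forward scatter noise floor on many cytometers, so small shifts in background or cell size change how many get counted. Trigger on SYTO 9 fluorescence instead (488 nm excitation, about 530 nm emission), and gate on green versus side scatter on log scales. Set the threshold using stained, filtered buffer and unstained cells, then check that both treated and untreated cells clear it.

Next, check for coincidence, where several cells pass as one event. Dilute in filtered saline to about 100,000 to a million cells per mL and run slowly. A twofold dilution should halve the count.

To locate any remaining variation, run one tube three times, mixing before each run. If those counts disagree, or the event rate jumps on a plot against time, suspect bubbles, a partial clog or the volume measurement. Clean and prime the fluidics, run a blank between samples, and add counting beads. A steady ratio of cells to beads despite varying raw counts points to the sampled volume.

If each tube repeats well but replicates differ, look at the preparation. Antibiotic-treated cells can clump, especially when lysis releases DNA, and each clump counts once. Check under the microscope, mix consistently and skip wash spins, which lose cells. Avoid straining if there are filaments. Keep staining identical too, for example 5 µM SYTO 9 for 15 minutes in the dark, staggered to match the run order. Live E. coli can stain more dimly than damaged cells, so fixing aliquots may help if you only need totals.

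Try this on one untreated and one treated sample before repeating the time course, using a counting chamber as a cross-check and fallback. Counts still may not track OD over time, because filaments add mass without adding cells, and you'll need plating to measure survival.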